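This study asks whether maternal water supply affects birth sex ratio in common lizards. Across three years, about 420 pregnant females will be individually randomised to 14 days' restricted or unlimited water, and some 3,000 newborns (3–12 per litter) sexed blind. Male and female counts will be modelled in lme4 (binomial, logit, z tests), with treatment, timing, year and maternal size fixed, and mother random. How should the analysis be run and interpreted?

The model can be run as planned and its z tests read at face value. With one row per litter, fit glmer(cbind(males, females) ~ treatment + timing + year + size + (1 | mother), family = binomial), treating year as a factor. Report the treatment odds ratio, its 95% interval and the predicted percentage of males in each group. An interval excluding one supports a causal effect of water supply, while a narrow interval around one indicates little or no effect.

Unequal litter sizes will not meaningfully distort these tests. The binomial likelihood already allows for a litter of three carrying less information than a litter of twelve, and the mother term allows for extra variation among litters. Wald tests become unreliable with few clusters or very rare outcomes, whereas this study has about 420 mothers and proportions likely to be near one half. If the mother variance is estimated as zero, the fit simply reduces to ordinary logistic regression. Expect a 95% margin of roughly four percentage points on the treatment difference.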